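A rescue experiment is meant to reveal what a deleted protein segment was for. If adding a nuclear import signal restores both location and partner association, the segment seems needed only for import. Yet it can matter for association too, with the added signal possibly standing in. A repair can restore a result by different means.

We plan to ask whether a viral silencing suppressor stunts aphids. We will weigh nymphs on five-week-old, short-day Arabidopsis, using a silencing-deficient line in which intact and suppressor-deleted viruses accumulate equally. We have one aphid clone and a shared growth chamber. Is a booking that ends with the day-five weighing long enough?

This plan also corrects one defect and then trusts an endpoint that the correction could produce in another way.

| Part | Protein | Aphid |
|---|---|---|
| Correction | Added signal | Host mutation |
| Intended effect | Import | Equal titers |
| Endpoint | Association | Poor growth |
| Possible substitute | Binding by the signal | Toxicity replacing deterrence |

On the mutant, intact virus can appear toxic while the deletion virus deters feeding. Equal weights would then conceal the suppressor's activity and an unrepresentative host.

Book longer, with room for mock, intact and deletion treatments in both mutant and wild type. After day five, allow a second growth interval on healthy wild type, transferring mocks too. Schedule 12-hour electrical feeding recordings for about 15 separate adults per treatment. Less feeding followed by recovery indicates deterrence, while sustained feeding without recovery indicates toxicity. Then identify which treatment behaves like intact virus on wild type.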